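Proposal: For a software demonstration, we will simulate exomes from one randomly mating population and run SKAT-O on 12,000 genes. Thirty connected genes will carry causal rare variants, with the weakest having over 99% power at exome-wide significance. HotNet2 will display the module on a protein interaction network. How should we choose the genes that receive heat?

Review: Ancestry confounding is no concern, since you simulate a single randomly mating population.

Any selection will remove candidates before their connections are examined, and a strict rule can lose the faint ones. That requires some true signals to fall short of it. In underpowered exome studies many do, and HotNet2 cannot rescue cold genes, which is why those studies need q < 0.5 or, failing 20 passes, the top 20.

Your weakest causal gene, however, is almost certain to clear even exome-wide significance. Essentially all 30 should therefore pass a conventional cutoff, comfortably exceeding the 20 that the software may require. Use the ordinary FDR threshold of 0.05, give those genes heat of −log p, and set the rest to zero.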